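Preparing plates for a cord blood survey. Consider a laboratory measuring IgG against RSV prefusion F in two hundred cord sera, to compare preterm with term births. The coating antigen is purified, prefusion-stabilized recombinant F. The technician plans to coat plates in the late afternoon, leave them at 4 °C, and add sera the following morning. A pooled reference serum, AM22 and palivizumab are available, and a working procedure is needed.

Overnight refrigeration is the customary way to coat an ELISA plate, and its weakness in RSV work appears when the antigen is unfixed virus from a clinical isolate. Many such isolates are less stable at 4 °C than at 20 °C. A sensitive one can lose much of its prefusion signal within a day while total F stays level, so untested isolates are best coated briefly at about 20 °C.

Here, however, the antigen is a recombinant protein engineered to hold its prefusion shape. There are no virions in the wells, and the cold sensitivity of clinical isolates gives no reason to alter the schedule. The technician should proceed as planned.

1. Dilute the protein in PBS to the concentration established for the assay, commonly 1 to 2 µg/mL, following the supplier's handling instructions.
2. Add 100 µL to each well of a high-binding plate, seal it, and leave it overnight at 4 °C.
3. Wash with PBS containing 0.05% Tween 20, and block for one hour at room temperature.
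4. Add serial dilutions of the cord sera in duplicate, distributing preterm and term samples across plates. Include blanks and a dilution series of the reference serum on each plate. AM22, which recognizes prefusion F, and palivizumab, which recognizes both forms, serve as routine antigen controls.
5. Incubate for one to two hours, wash, and add enzyme-conjugated anti-human IgG for one hour.
6. Wash again, develop with substrate, stop the reaction, and read the absorbance.
7. Subtract the blanks, interpolate readings within the usable range of the reference curve, and multiply by the dilution factor. Compare the two birth groups using log-transformed values.

The result measures IgG that binds prefusion F, including antibodies to sites shared with the postfusion form. Ordinary assay controls are sufficient, and no special comparison of coating temperatures is required.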